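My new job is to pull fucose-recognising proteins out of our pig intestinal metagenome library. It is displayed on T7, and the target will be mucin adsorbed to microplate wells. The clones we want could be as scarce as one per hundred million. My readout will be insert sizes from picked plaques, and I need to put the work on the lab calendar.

The customary three or four rounds would probably leave me picking background. A fucose binder that scarce takes six rounds or longer on mucin to become about a tenth of the phage, so early blanks won't justify quitting. I can't assume every lectin rises at that rate. I'll mix a known binder with insertless phage at several dilutions, including my rarest case, pan them my way and see by plaque PCR which round brings it to 10%. Six rounds is my minimum. Eight go on the calendar, and I'll add more if the control is slower.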